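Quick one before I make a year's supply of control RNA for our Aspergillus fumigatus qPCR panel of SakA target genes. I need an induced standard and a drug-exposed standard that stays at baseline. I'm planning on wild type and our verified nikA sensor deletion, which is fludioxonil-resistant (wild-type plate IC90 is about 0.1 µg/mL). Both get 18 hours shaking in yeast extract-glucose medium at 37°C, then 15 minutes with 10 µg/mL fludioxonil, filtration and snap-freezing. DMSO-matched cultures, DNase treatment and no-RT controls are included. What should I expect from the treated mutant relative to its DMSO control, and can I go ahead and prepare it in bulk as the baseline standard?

The deletion's resistance tells you that NikA is needed for fludioxonil to stop growth on a plate. Your standard depends on a different property, namely that SakA targets stay quiet during 15 minutes of exposure in liquid. A mutant could mount a brief stress response and still grow perfectly well, so verifying the deletion and its resistance does not settle this.

Several parts of the procedure are already covered. DMSO can perturb membranes, but the matched cultures account for that. Filtration can stress mycelium, and 18 hours of growth can leave pellets short of oxygen, yet treated and control cultures share both. DNase and no-RT controls deal with genomic DNA. None of these gives a good reason to alter the protocol.

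The drug itself is less well covered. At 10 µg/mL you are using a hundred times the plate IC90, and exceeding its solubility in plain water. Plate and liquid doses are not directly comparable, but that much of a hydrophobic compound could cause membrane or oxidative stress in addition to acting through NikA. SakA receives several stress inputs, and removing one sensor leaves the downstream kinase cascade intact. The treated mutant could therefore show partial or even substantial induction over its DMSO control. I would not count on a flat response, although these facts cannot tell us how large any rise would be. If it went unnoticed, you would spend a year measuring against an induced baseline and understating real responses.

Hold the bulk preparation for one small pilot. Run both strains with DMSO, 10 µg/mL and a lower dose such as 1 µg/mL, in three independent cultures, using your intended harvest and the whole panel. Scale up at a dose where wild type is clearly induced and the mutant matches its DMSO control within your assay's tolerance for every target. If neither dose achieves that, use DMSO-treated wild type as a baseline labeled unexposed, since this mutant cannot supply a drug-exposed one under those conditions.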